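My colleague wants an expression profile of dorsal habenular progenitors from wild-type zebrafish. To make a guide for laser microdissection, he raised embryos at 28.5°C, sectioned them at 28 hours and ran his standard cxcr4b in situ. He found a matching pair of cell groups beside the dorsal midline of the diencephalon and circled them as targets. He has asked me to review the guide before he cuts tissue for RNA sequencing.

Pineal projection neurons express cxcr4b too, and at 28 hours they supply most of the staining in this region, arranged as one group on each side. Habenular expression is either undetectable or restricted to a few cells on the left. His circles would probably yield a pineal profile under a habenular name, and finding cxcr4b among the reads would not expose the mistake.

I recommend rebuilding the guide at roughly 36 hours. He should combine fluorescent cxcr4b detection with HuC/D and nuclear labelling, collect dorsal confocal sections, and mark the pineal as tissue to avoid. That boundary must come from anatomy, since habenular neurons also carry HuC/D. The positive territories to its left and right become the targets. Siblings stained for brn3a at 48 hours should show habenular neurons in the corresponding positions, distinct from the tectum.

Support for the exact age is modest, so before cutting he should verify that nearly every embryo in his batch has signal outside the pineal. His existing images should be relabelled as epithalamic expression, probably pineal.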